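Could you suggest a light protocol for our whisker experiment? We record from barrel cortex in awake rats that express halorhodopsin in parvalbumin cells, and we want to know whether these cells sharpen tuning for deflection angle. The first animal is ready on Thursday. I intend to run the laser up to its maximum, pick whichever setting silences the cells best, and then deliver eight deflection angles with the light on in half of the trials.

Responses in awake cortex depend on inhibition keeping recurrent excitation stable. Strong silencing can abolish them and leave lasting bursts, so your power series could spoil both halves of the trials.

Before any illumination, record spontaneous firing, burstiness, and whisker responses. Give brief pulses, starting dim, and keep the first setting that clearly raises spontaneous firing. Judge suppression by firing, since brightness is a poor guide. The risk is unquantified and labs report mixed outcomes, so repeat your initial measurements, laser off, after calibration and at the end. Persistent changes make a null inconclusive.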